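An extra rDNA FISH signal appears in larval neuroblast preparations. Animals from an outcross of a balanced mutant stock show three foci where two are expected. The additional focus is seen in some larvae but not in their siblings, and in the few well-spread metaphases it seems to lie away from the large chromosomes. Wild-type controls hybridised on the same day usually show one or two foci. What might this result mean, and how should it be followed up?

The likeliest explanation is an extra rDNA-bearing chromosome segregating from the stock, either a Y (common in balanced stocks) or a small free X or Y fragment. An rDNA translocation onto the fourth is less likely, unless the balancer is the Tubby-marked FM7-A. In that case suspect it first, because that balancer's rDNA sits on an enlarged, unmarked fourth that can persist after outcrossing. A split nucleolar signal would not explain a separate metaphase focus.

1. Score 10 to 20 metaphases per larva with DAPI. A real element should recur and coincide with chromatin, unlike background.
2. Add Y satellite probes. A long, brightly banded extra chromosome indicates XXY or XYY, an additional small body indicates a fragment, and signal on one of only two dots suggests the fourth.
3. Examine both parental stocks and reciprocal single-pair crosses to trace its source.

If confirmed, rederive the stock from clean parents and recheck the mutant phenotype, since extra heterochromatin can modify it.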